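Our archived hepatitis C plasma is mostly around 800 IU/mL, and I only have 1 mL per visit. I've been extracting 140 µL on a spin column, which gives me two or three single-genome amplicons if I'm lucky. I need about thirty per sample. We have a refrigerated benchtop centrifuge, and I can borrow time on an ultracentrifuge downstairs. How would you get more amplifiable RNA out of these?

I'd extract the whole millilitre with a large-volume kit, such as QIAamp UltraSens Virus or a magnetic silica system that accepts 1 mL. At your present efficiency, that should give 14 to 21 amplicons, so you'll also need to gain about twofold downstream. Include carrier RNA, elute in 30 to 40 µL, and pass the eluate through again if using a column.

Reverse transcribe all of it immediately, in several reactions if necessary. Use SuperScript III or IV with a gene-specific primer and RNase inhibitor, at 50 °C for up to an hour, then treat with RNase H. Match the primers to each donor's consensus if you can. If your amplicon is several kilobases, shortening it to 1 or 2 kb may be the biggest remaining gain, because archived RNA is often fragmented.

The ultracentrifuge is a good alternative if you want to keep your current columns. Dilute the plasma at least fourfold in PBS, since much HCV is bound to lipoproteins and pellets poorly from neat plasma. Spin at 100,000 g or more for two hours at 4 °C. Mark where the invisible pellet will be, leave 140 µL behind, and lyse in that tube. The benchtop, at about 23,000 g for one to two hours, is my last choice because it loses more of the buoyant virus. Either way, freeze the supernatant until you know the yield.

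Before committing archived material, dilute a plentiful HCV sample to 800 IU/mL in negative plasma and compare methods by amplicon yield. Thaw the real samples only once, and check the anticoagulant, as heparin inhibits RT-PCR.

Finally, avoid spending cDNA on a full dilution series. Run one test plate, keep the wells that qualify, and adjust the rest to under 30% positive, which means roughly 100 to 120 wells per sample. If you still fall short, combine sequences from closely spaced visits where your question allows it.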